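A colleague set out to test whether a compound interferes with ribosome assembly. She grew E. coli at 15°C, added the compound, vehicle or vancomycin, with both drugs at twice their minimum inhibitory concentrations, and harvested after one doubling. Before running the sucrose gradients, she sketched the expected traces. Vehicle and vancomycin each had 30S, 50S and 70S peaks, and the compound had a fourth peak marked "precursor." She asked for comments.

The vancomycin sketch should have a fourth feature too, roughly halfway between the subunits. An exposure this long and cold can generate a particle near 40S even though the target is the cell wall. Lysis has been proposed as the reason but is unproven, and there is too little evidence to predict the height. Because real 50S precursors share that position, her single harvest cannot justify the label "precursor."

She should repeat the experiment with [14C]-uridine added alongside the drugs, collecting at about 1%, 15% and 100% of a doubling and including a translation inhibitor. If turbidity falls, RNA leaks out or vancomycin gives its own peak, she should rely on the preceding samples.

A particle that appears early then needs two further tests. It should contain assembly factors and more unprocessed rRNA than the matching vehicle fractions. Its label should also pass into mature ribosomes after washout and a 1000-fold unlabeled uridine chase, judged against a vehicle chase. Calling the effect direct additionally requires showing that translation is intact.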